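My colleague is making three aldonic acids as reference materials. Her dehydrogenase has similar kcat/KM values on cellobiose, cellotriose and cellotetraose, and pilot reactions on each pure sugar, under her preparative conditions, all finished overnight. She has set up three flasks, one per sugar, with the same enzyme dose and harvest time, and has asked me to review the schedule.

Kinetics measured on one sugar describe that sugar reacting alone. They can mislead when several chain lengths compete for the same enzyme, because longer chains may then be consumed sooner than the constants predict. Here, each flask holds a single sugar, so no such competition arises. Her pilots already represent the reactions she will run, and they support a common dose and harvest time. A mixture experiment would add nothing to this decision. She should proceed as scheduled and make the usual check for residual sugar before collecting each acid.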